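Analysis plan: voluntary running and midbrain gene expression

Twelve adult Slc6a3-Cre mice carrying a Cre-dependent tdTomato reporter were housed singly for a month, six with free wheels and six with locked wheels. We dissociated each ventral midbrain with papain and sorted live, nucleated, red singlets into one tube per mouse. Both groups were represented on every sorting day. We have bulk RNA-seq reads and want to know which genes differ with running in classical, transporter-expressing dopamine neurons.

The usual first choice is to treat each pool as a dopamine neuron sample and compare the groups directly. That is appropriate here.

Direct pooling becomes misleading when the label includes other neurons. Pitx3-eGFP, for example, also marks medial cells with little dopamine transporter, roughly half of which are not dopaminergic. These Dat-low cells can grow from about a tenth of labelled cells in tissue to over half of an adult sort, so such pools need a second identity criterion and a comparison with sections. Our label is driven by Slc6a3, the transporter gene itself, and largely spares those cells. It already selects the population we are asking about, so we will proceed as follows.

1. We will check read quality, align the reads and count them per gene for each mouse.

2. We will review the routine sort purity records, library complexity and sample clustering. Any exclusion for technical failure will be decided before testing.

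3. We will retain genes with at least 10 counts in at least six libraries.

4. We will give the raw counts to DESeq2 with the design `~ sort_day + wheel`, using locked wheels as the baseline. The mouse is the unit of replication, and the day term accounts for shared differences between preparations.

5. We will test the wheel effect at a Benjamini-Hochberg false discovery rate of 0.05 and report log2 fold changes with their standard errors.

6. We will plot normalised counts for the leading genes by animal to see whether any result rests on one mouse.

The findings will be reported as effects of wheel access on sorted Slc6a3-Cre-labelled midbrain neurons. Th-positive subtypes with little transporter lie outside the stated question.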